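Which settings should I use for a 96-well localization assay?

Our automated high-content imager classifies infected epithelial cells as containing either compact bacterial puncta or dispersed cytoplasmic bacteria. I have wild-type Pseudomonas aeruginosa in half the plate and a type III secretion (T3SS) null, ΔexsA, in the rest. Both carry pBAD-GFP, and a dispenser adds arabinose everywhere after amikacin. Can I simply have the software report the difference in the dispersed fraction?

That subtraction could underestimate how much dispersal depends on secretion. Arabinose induction of pBAD-GFP can curb wild-type secretion and spread, pushing cells into the same punctate class as the null. Rerun with a T3SS-promoter GFP reporter replacing that plasmid in wild type. Dispense arabinose only into ΔexsA wells, since that strain cannot use the reporter. Note that your classifier will now overlook T3SS-off wild-type bacteria. Only one background and construct underpin this advice, so include wild-type wells with each label and test separately whether induction reduces secretion.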